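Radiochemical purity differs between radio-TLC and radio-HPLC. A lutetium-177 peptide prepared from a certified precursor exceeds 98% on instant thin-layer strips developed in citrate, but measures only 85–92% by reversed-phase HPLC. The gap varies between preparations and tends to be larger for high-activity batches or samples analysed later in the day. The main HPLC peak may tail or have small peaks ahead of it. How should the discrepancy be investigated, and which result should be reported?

Report the HPLC result. The likeliest cause is radiolysis, given the dependence on activity and time and the early peaks. Citrate strips separate free lutetium from peptide-bound activity, so damaged peptide stays at the origin and counts as product.

1. Analyse one batch by both methods immediately and after about 4 and 24 hours. Growing pre-peaks with unchanged TLC support radiolysis.
2. Split that batch at the end of labelling, and dilute one portion with ascorbate to about 10 to 20 mg/mL, keeping activity below roughly 0.5 GBq/mL. Better stability confirms the cause and provides the fix.
3. If purity is already low at the first injection, include gentisic acid or ascorbate during labelling and minimise heating time. Methionine helps with oxidation-prone peptides. Replace the stabiliser after any cartridge purification, which removes it.
4. If tailing persists, inject the non-radioactive lutetium complex. If it also tails, try a fresh column or a weaker injection solvent. Check radioactive recovery too, and add DTPA to samples so that free lutetium does not stick to the column.

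Record the TLC value separately as a free lutetium test, and state the analysis time alongside the HPLC purity. Batches below your specification fail even if TLC passes. Set the shelf life from HPLC data at the highest activity you intend to prepare.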